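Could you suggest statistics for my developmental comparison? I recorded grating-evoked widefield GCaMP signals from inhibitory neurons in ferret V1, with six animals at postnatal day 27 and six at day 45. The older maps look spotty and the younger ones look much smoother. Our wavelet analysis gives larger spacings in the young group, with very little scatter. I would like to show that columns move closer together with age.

First find out whether the young values measure columns. Smooth maps can yield long, consistent wavelengths set by the analysis mask. Put a flat correlation value inside every ferret's own mask and rerun the identical analysis. If it subtracts the mean, use a nonperiodic decline with matched noise. At each age, compare measured and flat-map wavelengths with a paired test and a confidence interval. Claim shrinking spacing only if both ages differ from their flat maps and contain repeating patches. If the young group fails, write that its evoked spacing could not be determined.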